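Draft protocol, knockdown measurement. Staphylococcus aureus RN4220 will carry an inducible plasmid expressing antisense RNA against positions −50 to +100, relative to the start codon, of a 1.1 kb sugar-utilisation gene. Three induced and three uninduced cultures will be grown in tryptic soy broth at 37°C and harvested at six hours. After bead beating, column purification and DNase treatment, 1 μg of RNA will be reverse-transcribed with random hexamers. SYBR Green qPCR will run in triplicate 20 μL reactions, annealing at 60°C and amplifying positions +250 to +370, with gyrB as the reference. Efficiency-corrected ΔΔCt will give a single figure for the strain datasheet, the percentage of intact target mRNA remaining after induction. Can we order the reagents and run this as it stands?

Let's first ask whether we could be measuring the antisense itself. Random hexamers will copy it, but it covers only −50 to +100, so neither it nor its plasmid insert contains our amplicon. DNase deals with chromosomal DNA, and bead beating is appropriate for this cell wall.

Hexamers also copy broken RNA, however. Pairing may provoke RNase III cleavage near the start codon, and any surviving downstream piece containing +250 to +370 will count just like a whole message. S. aureus can clear such pieces quickly, so the two measurements might agree, but we have no evidence of that for this transcript. Moving the amplicon would still leave us inspecting one short stretch. Since our datasheet promises intact mRNA, we need a readout that shows length.

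Next, what does the broth do besides support growth? Standard tryptic soy broth contains about 2.5 g/L glucose, which represses many sugar-utilisation genes through CcpA. If glucose remains at six hours, our uninduced baseline could be very low. If it is running out, as is plausible by then, expression could be changing steeply. Any slowing of growth by the inducer or antisense could then put the two groups on different sides of that switch, and we would read the difference as an antisense effect. Normalising to gyrB cannot correct regulation specific to our target. We don't know that this gene behaves that way, but its function makes the risk worth avoiding.

So we should revise before ordering. We will grow the cultures in glucose-free broth, with the gene's own sugar if expression requires it, to the same exponential-phase density. We will then take the datasheet percentage from the full-length band on a northern blot, using a strand-specific probe outside the antisense region. We can be confident that the drafted qPCR alone cannot establish intactness, although how far its number would be off remains unknown.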